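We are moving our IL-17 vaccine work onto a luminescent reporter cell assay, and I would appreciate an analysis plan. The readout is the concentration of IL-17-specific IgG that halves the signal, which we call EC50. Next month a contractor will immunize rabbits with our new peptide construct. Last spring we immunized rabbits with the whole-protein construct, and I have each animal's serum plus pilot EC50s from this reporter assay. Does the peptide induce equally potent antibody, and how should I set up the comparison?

Most people would thaw last spring's sera and run them beside the new ones. That controls changes in the cells and luminometer, but leaves construct confounded with cohort. Rabbits given an identical vaccine in separate cohorts can differ two- to threefold in potency, even per microgram of specific IgG. That difference is in the antibodies, so changing instruments cannot be trusted to remove it.

The essential change is to your contractor's order. Have one batch randomized among peptide, whole protein and negative controls, all immunized there over the same period. Repeat the original whole-protein regimen and use equal intervals from final dose to bleed.

Choose an equivalence margin now. From your pilot, estimate s, the between-rabbit standard deviation of log EC50. Pick n per group so that t × s × √(2/n), with t being Student's critical value, falls well below the log of that margin.

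Once the sera arrive, quantify everything together against the same tag-free IL-17, converting ELISA units to mass by regression against affinity-purified specific IgG. Titrate every rabbit's purified IgG with groups balanced across plates, and include last spring's individual samples as a separate group.

For each well, multiply total IgG concentration by the animal's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate each animal's EC50, giving a lower bound if inhibition never approaches 50%.

Calculate the geometric mean ratio and confidence interval using only the contractor's rabbits. Equivalence requires the whole interval to fit inside your margin.

Cohort shifts are sparsely documented and their cause is unknown, so check your own system. If the stored samples depart from their pilot values, suspect drift or storage damage. If they hold steady but differ from the fresh whole-protein group, suspect cohort or vaccine lot. Without that fresh group, your answer remains exploratory.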